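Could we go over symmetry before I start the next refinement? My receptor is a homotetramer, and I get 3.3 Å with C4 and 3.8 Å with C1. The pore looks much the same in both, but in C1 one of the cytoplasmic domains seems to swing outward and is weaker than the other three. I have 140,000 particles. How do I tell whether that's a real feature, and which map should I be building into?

Build into the C4 map for the pore and other symmetric regions, and treat the swung domain as plausible but unproven. The drop to 3.8 Å is about what you'd expect from losing fourfold averaging, so it doesn't settle the question. Weak density suggests a mobile domain or a mixture of positions.

To test it, symmetry-expand the C4 particles to 560,000 subunit views. Make a generous, soft mask around one cytoplasmic domain, covering both positions, and run 3D classification without alignment. Start with four to six classes, and in RELION try T values of roughly 10 to 40. Signal subtraction or 3D variability analysis can help if the classes don't separate.

A real state should recur across runs, show connected density with recognisable secondary structure and appear in both half maps. Also check that it returns in a C1 refinement from a low-pass filtered symmetric reference. Then count the swung subunits per original particle. Mostly one suggests a preferred asymmetric state, whereas a binomial spread suggests independent movement.

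If it holds up, locally refine that class in C1 and build a second model. Keep searches local and all copies of each particle in the same half set, or you can inflate the resolution. If you only get a smear, keep the C4 model and describe the domain as flexible.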